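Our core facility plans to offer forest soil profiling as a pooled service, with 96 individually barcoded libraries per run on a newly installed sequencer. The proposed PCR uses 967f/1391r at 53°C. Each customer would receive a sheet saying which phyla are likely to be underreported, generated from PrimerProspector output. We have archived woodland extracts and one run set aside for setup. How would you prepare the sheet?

The usual shortcut is to translate low coverage into "underreported", but that can tell customers the opposite of what happens. With your soil type and PCR, Bacteroidetes score poorly yet exceed their qPCR share. Passing a database cutoff is a different matter from competing well during amplification.

Build the sheet from measurements. List the gaps predicted by your weighted output and by straight mismatch totals. If the more forgiving totals prove closer to your reads, use them for preliminary advice.

Spend the setup run on replicates of the archived extracts, amplified with your pair and with 341f/785r. Use qPCR on the same tubes to obtain group copies divided by total bacterial copies for dominant and listed phyla. Classify each read share as higher, lower or within replicate variation.

Send a mock community through both workflows when an important phylum disagrees. If qPCR undercounting contributes to the discrepancy, replace that assay's primers, and if the libraries miss the known mixture, replace theirs. Launch with the pair offering the best mix of agreement, equal-depth richness and few organelle reads, and print its measured deviations in both directions.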